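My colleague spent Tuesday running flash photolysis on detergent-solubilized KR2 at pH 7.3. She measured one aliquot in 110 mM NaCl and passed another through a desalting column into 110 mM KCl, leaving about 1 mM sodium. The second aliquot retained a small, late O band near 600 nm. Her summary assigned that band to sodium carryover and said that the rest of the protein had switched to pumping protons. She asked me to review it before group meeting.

Neither conclusion follows yet. At this pH, 1 mM sodium gives almost no O, so weakly pumped potassium is the likelier source. She should run a third aliquot in non-transported N-methyl-D-glucamine, matching residual sodium, pH and ionic strength, and credit potassium with the excess in KCl. Because published findings are mixed, she should verify that the band grows with potassium at fixed sodium. The proton claim should go, since O can shrink without transport changing. Testing it requires current recordings across intracellular pH 6 to 9, alongside a known proton pump.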